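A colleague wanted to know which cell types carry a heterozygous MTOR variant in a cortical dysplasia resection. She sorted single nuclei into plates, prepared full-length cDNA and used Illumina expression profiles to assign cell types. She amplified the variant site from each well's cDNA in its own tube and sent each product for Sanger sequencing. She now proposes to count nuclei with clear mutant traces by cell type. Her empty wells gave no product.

She can go ahead. Overcalling is a concern when nanopore reads from pooled, amplified cDNA are assigned to nuclei by barcode alone, possibly because chimeras and tag errors create spurious molecules. There, carrier types should be established only from molecules whose UMIs also appear in the Illumina data for that gene. Here, each genotyping product stayed in its own tube through sequencing, so there was no pool in which to exchange barcodes. She should tally the traces as planned, remembering that a reference-only trace can come from a carrier whose mutant transcripts were missed.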